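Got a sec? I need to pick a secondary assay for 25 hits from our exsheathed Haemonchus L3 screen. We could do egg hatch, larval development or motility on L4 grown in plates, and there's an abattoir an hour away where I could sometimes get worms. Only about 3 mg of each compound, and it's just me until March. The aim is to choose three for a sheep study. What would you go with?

I'd go with motility on plate-grown L4. They are a feeding, parasitic stage, you can produce them on your own schedule, and the assay uses well under a milligram of each compound. Egg hatch and larval development test free-living stages, so they could reject good compounds, although larval development is a reasonable fallback if your L4 cultures fail.

Grow exsheathed L3 for about seven days in supplemented LB or DMEM with antimicrobials, at 38 to 39 °C in 10% CO2, and check that most have a developed mouth. Run seven threefold dilutions from 100 µM in triplicate, with about 100 larvae per well and 0.5% DMSO. Include monepantel and vehicle controls, read at 24, 48 and 72 hours, and repeat with a second batch. A mammalian cytotoxicity screen will remove general poisons.

Save the abattoir for the best five or six, since adults are your real target but supply and resistance status are unpredictable. Keep the worms warm, set up that day with about ten per compound at 10 and 30 µM, and score over 24 to 48 hours while controls remain healthy.

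Choose three on adult activity, selectivity and stability in rumen fluid and liver microsomes, preferably from different chemical series. Ask about resupply now, because dosing six 30 kg sheep at 10 mg/kg takes 1.8 g per compound.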